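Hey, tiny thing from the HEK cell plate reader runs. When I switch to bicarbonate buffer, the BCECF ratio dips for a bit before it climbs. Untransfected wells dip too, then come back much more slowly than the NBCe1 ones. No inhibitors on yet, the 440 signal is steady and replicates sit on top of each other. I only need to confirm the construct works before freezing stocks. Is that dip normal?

Yes, that dip is normal. CO2 crosses the membrane much faster than bicarbonate can be transported, so it acidifies the cells first, and pH then climbs as bicarbonate comes in. The slow recovery in untransfected wells is what you'd expect from endogenous transporters, including Na/H exchange.

With a steady 440 signal, tight replicates and much faster recovery in the NBCe1 wells, the construct looks functional, so go ahead and freeze your stocks. For your records, save a comparison of the recovery slopes starting from a similar ratio in both groups, since transport rate depends on pH.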